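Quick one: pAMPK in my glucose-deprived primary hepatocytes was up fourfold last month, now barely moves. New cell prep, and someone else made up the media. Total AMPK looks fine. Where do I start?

Start with the medium, which is the likeliest culprit and the quickest to check. Measure glucose in the complete deprivation medium, and ask which base, serum and supplements went in. Standard William's E contains about 11 mM glucose, 10% undialysed serum adds roughly 0.5 mM, and hepatocytes readily use pyruvate or lactate.

Then look at your existing blots, ideally rerunning old and new lysates together, to see whether the deprived signal has fallen or the fed baseline has risen.

- If both new lanes are low, suspect leftover fuel. Remake the medium to last month's recipe, using dialysed serum if you need serum, and wash twice before switching. If the medium is right, the new cells may carry more glycogen, so check whether the donor's feeding state or isolation time differed. An overnight rest in 5.5 mM glucose with little or no insulin, or a longer deprivation, should help.
- If both are high, the controls are probably stressed. Confirm that their medium actually got its glucose, then check viability, ideally above 85%, and attachment. A Percoll cleanup and overnight recovery on collagen can rescue a mediocre prep.
- If last month's positive lysate is also weak, try fresh phospho-antibody, bearing in mind that the stored lysate may have deteriorated. Good total AMPK doesn't validate phospho detection.

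For the next run, compare the suspect medium with a batch you make yourself, each with and without glucose, at one hour, four hours and your usual endpoint. Include an hour of 1 mM phenformin as a positive control, and blot phospho-ACC Ser79 too, as it often shows modest activation better than Thr172.

A response only in your batch convicts the medium. If phenformin works but neither deprivation does, the cells are probably living on their reserves. If even phenformin fails while the old lysate looks good, remake the lysis buffer with fresh phosphatase inhibitors before trying another prep.

Lyse directly on the plate, one dish at a time, because slow harvesting can activate AMPK enough to erase a fourfold difference.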